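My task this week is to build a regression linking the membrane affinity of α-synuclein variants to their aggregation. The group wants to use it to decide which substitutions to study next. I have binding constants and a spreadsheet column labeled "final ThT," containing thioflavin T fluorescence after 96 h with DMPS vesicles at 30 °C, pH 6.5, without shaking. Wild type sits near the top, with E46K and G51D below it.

Numbers like these arise when someone stops the reader after the fast samples flatten and exports the last row. By 96 h, wild type has long since settled, but E46K may be between rises and G51D may not have started. Such variants can take 200–300 h to get fully going and then glow upward of 50 times brighter than wild type. My regression slope could have the wrong sign.

Before fitting, I will request a sealed rerun lasting at least 400 h, with the instrument free until 600 h and wild type's plateau below 1% of its range. I also need baseline circular dichroism, plus spectra and electron micrographs at 200, 400 and 600 h, because structure can evolve during flat stretches. Those times come from just one laboratory, so I want any late rises reproduced with another preparation.

I will model transition midpoints and heights separately, treat unfinished wells as unresolved, and test whether the relationship holds at several shared times. For the amount aggregated, I will need soluble protein measurements. Meanwhile, I am renaming that column "ThT at 96 h."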